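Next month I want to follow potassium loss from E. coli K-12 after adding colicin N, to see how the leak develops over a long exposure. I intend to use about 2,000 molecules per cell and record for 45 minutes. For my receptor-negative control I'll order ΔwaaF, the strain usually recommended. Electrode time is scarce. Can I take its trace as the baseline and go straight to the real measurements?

My dose is twenty times higher, and my run over six times longer, than the conditions where I can count on ΔwaaF staying flat: 100 molecules per cell for seven minutes at 37°C. So I need a check.

It is still the right starting strain. It lacks a core heptose transferase and also resists colicin N by growth. But a plausible genotype guarantees little here. The UDP-glucose supply mutant ΔgalU looks receptor-free on paper, yet loses potassium almost like wild type. The glucose transferase mutant ΔwaaG gives no efflux in a short run, yet is partly sensitive by growth. Neither would make a safe shortcut.

My first session will cover the parent and ΔwaaF, each with and without colicin, at 2,000 molecules per cell for all 45 minutes. I'll include ΔgalU and ΔwaaG in the same way to see whether I have a backup. Should ΔwaaF leak beyond its untreated trace, I'll lower the dose or shorten the run and retest. I'll adopt it once the parent responds and its own two traces coincide.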